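How often do I reject a measurement without trying it? I have been reading that alkaline extracts of tuberculosis cultures sequence well after precipitation and bead clean-up. Alkali separates DNA strands, and the library enzyme needs them paired, yet enough usable DNA survives or re-forms. Nobody knows how.

Likewise, ethanol and xylene might be expected to erase fluorescent proteins from frozen brain sections. Soluble ones do vanish, probably by leakage, but those fused to proteins that span the membrane several times still outline neurons. In both cases, the small part needed for detection outlasts a harsh treatment.

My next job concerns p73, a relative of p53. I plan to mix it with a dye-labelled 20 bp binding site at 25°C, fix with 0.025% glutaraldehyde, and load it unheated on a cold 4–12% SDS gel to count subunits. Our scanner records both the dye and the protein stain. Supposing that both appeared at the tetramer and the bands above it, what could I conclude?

My reading would depend on what I believe a denaturing step removes, and such steps often spare a signal that is physically held. SDS is my alkali or xylene, and the duplex is what might survive. If I reasoned only that glutaraldehyde reacts poorly with duplex DNA, I would dismiss the dye as an artefact and discard evidence of which assemblies carry DNA.

Mildly fixed p53 does keep a short duplex through a cold SDS gel, whether by attachment or trapping, so one lane gives both assembly size and DNA carriage. For p73, that is only a suspicion. I will run fixed, unfixed and probe-only lanes, plus protein alone to exclude stray fluorescence, and scan before staining. True retention should put dye in the ladder only in the fixed mixture. I could then conclude that those oligomers carry DNA, though not how tightly, and would test specificity by competition with a differently labelled nonspecific duplex.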